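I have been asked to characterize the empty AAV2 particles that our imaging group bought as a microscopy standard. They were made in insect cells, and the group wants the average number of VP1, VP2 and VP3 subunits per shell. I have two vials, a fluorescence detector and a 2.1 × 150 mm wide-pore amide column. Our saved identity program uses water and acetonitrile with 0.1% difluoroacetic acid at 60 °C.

The setting I must change is the oven, which goes down to 25 °C. Identification by mass tolerates coelution, but fluorescence cannot tell whose signal it is collecting. Heat weakens retention in this hydrophilic interaction separation, and part of VP1 gets integrated as VP2. Their apparent ratio can drop by about half, putting VP2 ahead, while I still see three repeatable peaks.

I will load at 85% acetonitrile, then run from 64.5% to 58.5% over 21 minutes at 0.1 mL/min, allowing for later elution. VP3 should emerge first, followed by VP1 and VP2. Any small peak between VP3 and VP1 gets its own integration, since it is probably modified VP3. I will divide each protein's area by its tryptophan count and scale the results to total 60.

Support for this temperature is narrow, so I will inject these particles at 25, 45 and 60 °C and choose by VP1/VP2 resolution, checking recovery and carryover. If the pair stays merged and I have no independent check, the imaging group gets a combined count.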